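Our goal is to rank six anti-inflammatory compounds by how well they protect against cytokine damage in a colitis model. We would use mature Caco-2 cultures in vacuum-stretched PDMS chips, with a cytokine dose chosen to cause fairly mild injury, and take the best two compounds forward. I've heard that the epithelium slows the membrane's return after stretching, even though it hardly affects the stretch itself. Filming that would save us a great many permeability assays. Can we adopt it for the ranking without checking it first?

No, check it first. You have the effect right: mature Caco-2 leaves static stretch detectably no different, so stiffness is a poor readout, while it adds about 50% to recoil time. The delay is lost when the layer is removed and dwindles under amoebic attack. However, findings vary from lab to lab, and mild cytokine injury may produce too small a change to rank anything.

Start by establishing that steady strain is proportional to pressure. With the microscope focused on the relaxed membrane, pull to around 10% strain, release sharply, and record the end of the return. Try ten frames per second or faster, for no less than five seconds. Convert pore positions into crosswise strain relative to rest and regress ln(strain) on time. The negative reciprocal of the slope is the retardation time, τc.

Next, find out whether your setup sees the cells. Without altering the vacuum system, measure three or four mature chips repeatedly at three stages: untouched, after a sham flush, and an hour after adding trypsin, with the cells washed away. Use the same fields throughout, and give a coated blank chip the same treatment. Cell removal alone should shorten τc by more than the variation between repeats.

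Then run a cytokine dose series that includes your mild dose, and compare τc with permeability or junction staining. This matters because the delay most likely reflects connections within the tissue, but might instead reflect how much material is attached. In that case, a leaky layer that stayed in place could look protected.

If both checks pass, screen using each chip's τc minus its own stripped value, collected at the very end. Keep an untreated chip in every run, and renew the baseline if you change tubing or chip design. If either check fails, rank the six compounds by permeability.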